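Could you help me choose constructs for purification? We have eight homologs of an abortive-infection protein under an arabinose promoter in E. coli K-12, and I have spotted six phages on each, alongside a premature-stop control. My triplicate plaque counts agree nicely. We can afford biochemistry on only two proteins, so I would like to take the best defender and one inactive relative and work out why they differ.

Measure phage replication in liquid for all 48 pairs before choosing either protein. Your "inactive" relative might cut progeny substantially while still allowing every plaque to appear, and your triplicates would all share that blind spot.

Induce the strains identically, check that they grow equally well, and match their densities in exponential phase. Infect at 0.001 to 0.01 phage per cell, with a cell-free tube to give the input. Use a pilot time course to find when each phage has multiplied at least a hundredfold on the stop control but is still rising. Three hours is a sensible first guess. Then clear out the cells and titer everything on one permissive strain lacking the defense.

Divide final titer by input to get R, and average log10(control R / defense R) over three or more biological replicates. Compare homologs within each phage. Choose a strong defender and a relative that is negative in both assays.

Keep the plate results alongside. Evidence that liquid gives stronger, more reproducible effects comes from one gene family, and yours may differ.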